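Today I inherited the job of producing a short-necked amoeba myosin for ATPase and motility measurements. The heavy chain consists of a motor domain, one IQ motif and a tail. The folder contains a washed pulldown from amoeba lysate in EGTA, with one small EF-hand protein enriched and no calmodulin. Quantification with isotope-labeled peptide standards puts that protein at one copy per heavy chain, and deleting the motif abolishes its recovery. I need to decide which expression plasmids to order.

Could the washes have hidden another partner? That happens on necks with several motifs, where a tight binder stays while calmodulin falls off neighboring sites. I would then want a calcium pulldown and add-back titrations. But this heavy chain has only one motif, and it is still fully occupied after washing. No site remains unexplained, so the straightforward reading holds. I will order plasmids for the heavy chain and the identified light chain, coexpress them, check that they copurify one to one, and run the assays in ordinary buffer.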